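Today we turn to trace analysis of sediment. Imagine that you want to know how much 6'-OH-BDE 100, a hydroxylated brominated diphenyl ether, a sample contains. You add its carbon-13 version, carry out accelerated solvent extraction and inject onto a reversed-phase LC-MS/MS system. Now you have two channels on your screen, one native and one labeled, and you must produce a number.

You'll want to integrate just the peak your standard points to. Do that and you may miss the compound altogether, because both versions change into an unidentified OH-pentaBDE that comes off a little sooner, and your extraction encourages the change. So let the labeled channel show you where parent and product sit in every injection. Find their confirmed native partners. Add the two native areas, add the two labeled areas, and only then divide, for standards too. We're assuming that both peaks respond alike, so test your accuracy with matrix spikes.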